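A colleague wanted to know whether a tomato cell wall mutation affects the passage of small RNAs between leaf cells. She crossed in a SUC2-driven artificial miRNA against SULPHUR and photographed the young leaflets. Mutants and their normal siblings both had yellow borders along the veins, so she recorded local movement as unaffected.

That conclusion is premature. Phloem delivery, fed mostly through primary plasmodesmata, can sustain those borders despite faulty secondary plasmodesmata. She should express the amiRNA from an epidermal promoter such as ATML1, so that yellowing requires crossing secondary channels into mesophyll. Partly greener mutant blades, with the target still silenced in the epidermis, would suggest restricted movement. If the mutant has less amiRNA, she should check whether its mesophyll/epidermis amiRNA ratio also falls below the parent's. This design comes from Arabidopsis, so she must first verify the promoter's specificity in tomato.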